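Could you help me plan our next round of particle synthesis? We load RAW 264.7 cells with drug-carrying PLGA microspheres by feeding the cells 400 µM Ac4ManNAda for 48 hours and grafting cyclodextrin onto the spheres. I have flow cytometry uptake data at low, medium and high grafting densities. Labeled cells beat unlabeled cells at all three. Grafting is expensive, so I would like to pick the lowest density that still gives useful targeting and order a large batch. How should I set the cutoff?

Adamantane-labeled RAW 264.7 cells are already activated before they meet cyclodextrin. At your dose and duration, expect more CD11b, with CD86 and F-actin about as high as after lipopolysaccharide (LPS). Your labeled cells might therefore win even with no grafting, and your present comparison could lead you to buy a coating that does nothing.

1. Make ungrafted spheres of matching size and brightness. They are the most important addition to your experiment.

2. Check labeling and growth, and use equal live cell numbers. Slower proliferation can lower an MTT signal by about a third, so use a death stain before inferring toxicity.

3. Offer one labeled batch all four sphere types. At each density, calculate recognition = uptake of grafted spheres − uptake of ungrafted spheres.

4. In parallel, preblock each grafted preparation with amantadine. True recognition should drop substantially, although some may survive because binding is reversible.

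5. Calculate activation = labeled-cell uptake − unlabeled-cell uptake, both with ungrafted spheres. You get this portion without paying for any coating.

6. Find its source without cyclodextrin. Treat cells with vehicle, Ac4ManNAda, amantadine or adamantanecarboxylic acid (a series up to 800 µM), 2 mM ManNAc, or 400 µM Ac4ManNAc. Benchmark against 24 hours of 100 ng/mL LPS. Divide CD11b, CD86 and phalloidin signals by their vehicle values. I would expect the soluble tags to give part of the response and ManNAc to give none. See whether amantadine pretreatment also increases ungrafted-sphere uptake with dose.

7. Run a Griess assay, but expect a negative result even in these activated cells. Test your stocks for endotoxin too, since the mechanism is unknown and contamination has not been ruled out.

Order the lowest density whose blockable recognition clearly exceeds replicate scatter and meets your loading needs. If you move to primary macrophages, repeat the controls first, because the evidence comes from this line alone.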